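How much of honey's antibacterial power comes from peroxide? You might destroy the peroxide with catalase and see how much power is lost. But catalase also weakens methylglyoxal, another active component, by an uncertain mechanism, so peroxide gets too much credit. Removing something measures its contribution only if the other contributors are left alone, and you must test them separately.

Let's take that into neuroscience.

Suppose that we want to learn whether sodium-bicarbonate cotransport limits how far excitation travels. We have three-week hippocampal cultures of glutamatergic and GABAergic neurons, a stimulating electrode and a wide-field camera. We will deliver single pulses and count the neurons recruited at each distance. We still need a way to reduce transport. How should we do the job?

Recruitment, like bacterial growth, can be held back by more than one thing. Transport is our peroxide, the restraint we hope to measure, and synaptic inhibition is our methylglyoxal. A tool that weakens both should let excitation spread farther, and we would overstate the transporter's role in containing it.

You would probably reach for the inhibitor S0859, so here is a fact you couldn't deduce. In mature cultures, 50 µM can abolish postsynaptic GABA-A responses within minutes, while glutamatergic currents remain. Catalase only partly weakens its bystander, but this block can be total, and lower doses aren't established as safe.

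So delete or knock down the transporter, and confirm that pH recovery slows. Then test the other restraint directly, puffing 30 µM isoguvacine in tetrodotoxin and measuring conductance across several voltages. Wider recruitment counts as evidence for the transporter only when it appears with that GABA-A conductance preserved.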